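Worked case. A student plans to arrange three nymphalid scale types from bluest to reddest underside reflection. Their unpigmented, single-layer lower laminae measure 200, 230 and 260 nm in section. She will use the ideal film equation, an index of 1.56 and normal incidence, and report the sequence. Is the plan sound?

An idealised equation may preserve a trend while missing absolute values. For these laminae, observed features can lie 40–80 nm redward of calculation, mimicking 20–25 nm of extra thickness. The cause is unknown, and is neither tilt nor coating. Because laboratories differ, quoted wavelengths need checking against measured spectra.

The student, however, wants only the order of colours, which the ideal equation does capture for single laminae in this thickness range. She should proceed. The relevant maximum is λ = 2nd/1.5, giving 416, 478 and 541 nm. Without any correction, she can report the 200 nm lamina as bluest, the 230 nm lamina as intermediate, and the 260 nm lamina as reddest.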